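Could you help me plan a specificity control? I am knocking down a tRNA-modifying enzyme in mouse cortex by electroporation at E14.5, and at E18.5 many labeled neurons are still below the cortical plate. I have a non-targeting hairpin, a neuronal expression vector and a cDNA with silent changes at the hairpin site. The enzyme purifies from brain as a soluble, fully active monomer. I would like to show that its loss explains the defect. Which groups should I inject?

A rescue is informative only when the protein you add back can function in the cells that receive it. That becomes a concern with a subunit of an obligate complex, which may aggregate or sit idle unless its partner is supplied too. Your enzyme is soluble and fully active as a monomer, so there is no partner to supply, and the ordinary single-cDNA rescue is the right design.

Inject four groups: non-targeting hairpin with empty vector, targeting hairpin with empty vector, targeting hairpin with resistant cDNA, and non-targeting hairpin with resistant cDNA. The last group shows whether extra enzyme disturbs migration by itself. Keep total DNA equal, and confirm expression in the labeled neurons.

Pilot a few cDNA concentrations and use the lowest that rescues fully. Collect at E18.5 as before, since a delay can disappear after birth. Score matched sections blind, treat each embryo as one replicate, and compare the rescue with both knockdown and control. Recovery supports specificity. If the defect persists despite suitable expression, suspect the hairpin and test an independent one.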